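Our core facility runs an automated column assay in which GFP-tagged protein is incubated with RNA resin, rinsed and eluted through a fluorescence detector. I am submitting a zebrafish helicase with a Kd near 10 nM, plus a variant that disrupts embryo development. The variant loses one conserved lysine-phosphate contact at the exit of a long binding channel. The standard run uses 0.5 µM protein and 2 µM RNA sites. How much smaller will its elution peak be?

The usual approach is to shrink the expected peak in proportion to the presumed loss of affinity, but this fails when RNA sites are in excess and far above the Kd. Your detector measures retained protein, just as a pulldown gel does. With the rest of the channel still gripping RNA, the peak will probably be nearly full size, however badly the embryos fare.

Estimate loading from f = [S − sqrt(S² − 4PR)] / (2P). Here P is total protein, R is total sites, and S is their sum plus Kd. Moving from 10 to 100 nM only lowers f from 99% to 94%.

Then multiply by exp(−koff × t), using the dissociation rate and rinse duration and assuming no rebinding. Ask the facility for that duration, since long rinses magnify rate differences. Divide each peak area by its input fluorescence, and confirm that the helicase itself is folded.

This pattern has not held in every lab. Verify it by measuring both proteins' on and off rates with biolayer interferometry, which can expose a defect that matching peaks conceal.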